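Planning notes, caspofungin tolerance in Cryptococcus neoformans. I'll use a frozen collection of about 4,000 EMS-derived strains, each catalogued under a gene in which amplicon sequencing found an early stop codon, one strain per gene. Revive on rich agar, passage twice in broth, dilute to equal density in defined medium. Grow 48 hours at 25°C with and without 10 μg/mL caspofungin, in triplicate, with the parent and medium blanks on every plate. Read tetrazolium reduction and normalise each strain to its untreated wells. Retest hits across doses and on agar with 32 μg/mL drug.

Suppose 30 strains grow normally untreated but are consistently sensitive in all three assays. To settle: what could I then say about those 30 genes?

I could say that the 30 strains are caspofungin-sensitive, but their catalogued genes would only be candidates.

EMS mutates the whole genome. A dose high enough to make early stop codons easy to recover typically leaves tens to hundreds of other changes per strain, as a rough estimate, and amplicon sequencing sees none outside its targets. Many genes affect the cell wall, membrane and stress signalling, so among 4,000 strains, background mutations could plausibly supply many of my hits. With one strain per gene, I have no independent allele to compare. Triplicates, dose responses and agar tests all use the same genome, so they would confirm a background effect just as faithfully. Normalising to untreated wells only corrects for general growth and dye reduction.

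Before assigning any gene a role, I'll delete it afresh in the parent and test independent transformants, or restore the wild-type allele in the mutant and look for rescue, ideally both. Strains that aren't rescued will go for whole-genome sequencing and crosses to find the responsible mutation.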